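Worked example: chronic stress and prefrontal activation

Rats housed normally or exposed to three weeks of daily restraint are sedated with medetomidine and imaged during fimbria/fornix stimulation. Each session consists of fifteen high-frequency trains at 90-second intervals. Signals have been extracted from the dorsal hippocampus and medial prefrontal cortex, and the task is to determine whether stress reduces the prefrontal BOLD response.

Although the question concerns cortex, begin with the hippocampus. Its first response fails to subside promptly in around one session in two, a probable sign of afterdischarges. Prefrontal activation can remain weaker in these sessions, even after baseline correction. A chance surplus among stressed rats would therefore resemble a stress effect in ordinary group means.

Have someone unaware of the groups inspect hippocampal traces, normalized to the starting baseline with slow components retained. Where first-response recovery times cluster in two, assign each rat to a brief or prolonged state.

Express prefrontal responses as percent change from the 12 seconds before each train. Plot amplitude against train number to locate the late plateau at this spacing, and average it within each rat. Fit amplitude ~ stress × state, reading the stress contrast within each state. Expect only half the animals in each contrast.

Stress could also change susceptibility to afterdischarges, which would be a finding and could bias these contrasts. Tabulate states by group and add the pooled comparison. Evidence for this indirect marker is modest, so verify it electrically where feasible.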